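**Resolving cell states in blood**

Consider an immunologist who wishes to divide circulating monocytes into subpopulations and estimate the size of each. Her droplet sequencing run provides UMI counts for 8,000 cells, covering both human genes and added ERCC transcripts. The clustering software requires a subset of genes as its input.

Subpopulations can merge when their markers are dismissed as noise. Spike-in curves invite this, because ERCCs in droplets can be overdispersed while endogenous technical noise remains nearly Poisson.

Remove the ERCCs, then total each of the n cells to obtain N_i. For a gene with counts k_i, the weighted variance V = ΣN_i(k_i/N_i − M)²/(n − 1) has the Poisson baseline M = Σk_i/ΣN_i. Cluster on genes with the largest V/M, fitting no dispersion. Because reports disagree, always inspect whether sparsely expressed genes centre on V/M = 1.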